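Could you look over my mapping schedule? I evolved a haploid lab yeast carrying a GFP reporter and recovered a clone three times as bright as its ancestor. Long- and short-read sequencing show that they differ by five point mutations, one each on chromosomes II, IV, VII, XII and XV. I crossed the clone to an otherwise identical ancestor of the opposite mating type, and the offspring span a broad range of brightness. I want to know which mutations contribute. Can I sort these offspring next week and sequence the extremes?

Yes, go ahead with the offspring you have.

A single cross undercounts loci when the parents carry many variants and neighbors push the trait in opposite directions. Those neighbors are inherited together and cancel. For such parents, two more rounds of unselected mating and sporulation can expose and resolve more loci, and they take priority over repeat sorting. Labs report mixed results with that remedy, so check it against a one-meiosis population if you ever cross divergent strains.

Your five mutations, however, lie on five different chromosomes. An effect a, in the presence of another effect b, appears as a + b(1 − 2R), where R is the recombinant fraction. Every pair of yours already has R = 0.5, so the second term is zero. One meiosis supplies all 32 genotypes, and more would have nothing to separate.

1. Collect haploids of one mating type. A million will cover every genotype many times over.
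2. Correct GFP for cell size and sort about 100,000 cells from each 5% tail.
3. Take control samples before and after a sort that ignores GFP. Evolved mutations may affect growth or survival, so give all samples similar regrowth.
4. Sequence the pools and controls, making sure all five sites are deeply covered.
5. At each site, tabulate mutant and ancestral reads in the bright and dim pools. Calculate G = 2Σ O ln(O/E), where O is each observed count and E is its row total times its column total divided by the grand total. Give G the sign of the frequency difference. Five isolated sites need no smoothing.
6. Accept mutations whose shifts clearly exceed those between the controls and recur in an independent replicate.

A mutation enriched in the bright pool raises expression, and one enriched in the dim pool lowers it. If a shift is borderline, regrow for about 20 hours and sort each pool again in the same direction.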